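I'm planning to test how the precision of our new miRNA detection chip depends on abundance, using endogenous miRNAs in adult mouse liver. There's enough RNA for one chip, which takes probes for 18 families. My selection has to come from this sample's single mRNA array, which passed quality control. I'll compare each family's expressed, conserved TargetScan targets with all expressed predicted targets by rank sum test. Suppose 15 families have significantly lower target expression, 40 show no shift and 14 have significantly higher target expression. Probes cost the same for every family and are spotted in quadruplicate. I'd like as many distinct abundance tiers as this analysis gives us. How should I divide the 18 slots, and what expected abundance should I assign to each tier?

There are three statistical outcomes and 18 slots, which makes six high, six medium and six low look natural. That would require the target shift to track miRNA abundance in both directions, so I need to consider what could produce each result.

An abundant miRNA destabilises its targets, making the 15 families with lower target expression reasonable candidates for high abundance. As abundance falls, repression fades until no shift is detectable. A scarce family and an absent family should therefore look much the same, and the 40 unshifted families have no particular claim to the middle.

Higher target expression does suggest less miRNA when the same genes are compared between two conditions, because existing repression can be relieved. Here there is one array, and different sets of genes are being compared. Conserved targets can sit above the background because of their promoters, functions or UTR properties. Escaping the background's average repression might contribute, but those genes remain targets of other miRNAs too. I cannot place the 14 below the 40 on that basis, and widespread activation by miRNAs is too implausible to place them above.

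The other difficulties seem tolerable. Shared seeds blur individual miRNAs, but the selection is by family. The array passed quality control, and a rank test tolerates monotonic intensity distortion. Smaller P values would not justify extra tiers, because they also depend on how many targets a family has. Quadruplicate spots provide a precision estimate for each probe, and equal costs favour a balanced comparison.

I would use two tiers, with nine families showing the largest downward shifts among the 15, and nine drawn at random from the other 54 combined. I would label the first expected high and the second expected low or undetectable, without assigning copy numbers. I am confident that this analysis supports no third tier, and moderately confident that the two groups will differ on average, although some individual families will probably land in the wrong one.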